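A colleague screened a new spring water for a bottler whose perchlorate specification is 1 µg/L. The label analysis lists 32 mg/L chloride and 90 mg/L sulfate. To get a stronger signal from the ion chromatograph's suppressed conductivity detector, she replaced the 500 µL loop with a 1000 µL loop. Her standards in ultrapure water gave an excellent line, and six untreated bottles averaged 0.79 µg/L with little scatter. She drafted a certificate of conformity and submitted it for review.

Spike a similar, perchlorate-free spring water at 1 µg/L and run it with both loops. Divide each response by the corresponding ultrapure standard's response, looking for 85–115% recovery with sufficient sensitivity.

Doubling the loop also doubled the minerals whose tail distorts perchlorate. Results can fall 30–50% short at this level, with proportionally greater losses at lower concentrations. Dividing 0.79 by any recovery under 0.79 puts the water above specification, so hold the certificate pending mass spectrometric confirmation. Not every laboratory sees such losses, and these spikes will show whether hers does.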